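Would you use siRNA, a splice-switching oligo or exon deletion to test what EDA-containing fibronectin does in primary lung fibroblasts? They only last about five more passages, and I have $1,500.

I'd use a splice-switching oligo. Skipping EDA lets the cells keep making fibronectin, so you test the domain itself. An EDA siRNA destroys the whole transcript, which can remove much of the total fibronectin in cultured fibroblasts, and making deletion clones would outlast your five passages.

1. Order two or three fully modified 2'-O-methyl or MOE phosphorothioate oligos against EDA's splicing enhancer or splice sites, plus a matched control. Favour published designs and avoid gapmers, which degrade the RNA. Get quotes, but allow roughly $750 for oligos, $400 for an EDA antibody and the rest for lipid, primers and TGF-beta1.

2. Freeze several vials now, so that every repeat starts at the same passage.

3. Transfect at 60–70% confluence with 10, 30 and 100 nM oligo. At 48 hours, run RT-PCR across the exon, looking for a product 270 bases shorter, and measure total FN1 by qPCR. Aim for at least 70–80% skipping with total FN1 unchanged, ideally with two oligos.

4. Replate after skipping is established, because EDA fibronectin already in the matrix will linger. Use low serum to limit background signalling and added plasma fibronectin.

5. If your question is myofibroblast differentiation, treat with and without 2 ng/ml TGF-beta1 for 48 to 72 hours, then measure alpha-SMA and collagen I. Recheck skipping and stain for EDA at the endpoint, since TGF-beta promotes its inclusion. Run three independent transfections, using more than one donor if possible.

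If skipping stays poor after one round of optimisation, fall back on two EDA siRNAs at about 10 nM. Measure transcripts with and without EDA for each, since the untargeted form may also rise or fall depending on the siRNA. Compare them with a total FN1 siRNA and add back plasma fibronectin, which lacks EDA, to see whether any effect simply reflects having less fibronectin.

Deletion becomes the better choice if you need weeks of stable loss and can get earlier-passage or immortalised cells. In that case, electroporate Cas9 with two guides in the flanking introns and use the edited pool.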